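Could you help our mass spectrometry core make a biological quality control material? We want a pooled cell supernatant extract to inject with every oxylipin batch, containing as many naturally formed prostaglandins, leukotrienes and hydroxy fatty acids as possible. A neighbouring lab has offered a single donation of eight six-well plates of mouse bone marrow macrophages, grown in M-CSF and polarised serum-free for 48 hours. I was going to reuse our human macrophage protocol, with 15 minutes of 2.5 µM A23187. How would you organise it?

I would change the stimulus to sterile-filtered Staphylococcus aureus-conditioned medium. Ionophore's strength in human macrophages does not reliably carry over to these mouse cells, and you could end up with a pool whose minor analytes are undetectable. Conditioned medium is likely to give considerably more cyclooxygenase and 5-, 12- and 15-lipoxygenase products.

1. Obtain one ready-made batch, filtered at 0.22 µm, along with some of the uninoculated broth. Potency can differ between batches.
2. Try a few wells before committing the donation. The evidence is slim, other labs have had mixed experiences, and some of the benefit may simply come from incubating longer. Include your ionophore condition if you can spare a well.
3. Replace the culture medium with 1.5 mL PBS containing 1 mM calcium chloride per well. Add 15 µL conditioned medium, making 1% v/v, and incubate for 3 hours at 37 °C.
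4. Alongside, give wells of each phenotype 1% broth, and incubate the stimulus without cells to identify peaks it contributes itself.
5. Put each supernatant into 3 mL ice-cold methanol with your deuterated standards. Leave it at −20 °C for longer than 2 hours, then centrifuge, acidify and clean up on C18.
6. Assess viability and cell protein. For every product class, divide the stimulated amount per unit protein by the broth value. If the rise is small or cells have been lost, adjust dose and time.
7. Process the remaining plates under the chosen conditions, pool the stimulated extracts, and store single-use aliquots at −80 °C.

If you have a choice, ask for cells from females, which may yield a few times more. Do not count on IL-4-treated plates to be rich in 12/15-lipoxygenase products. If your panel includes platelet-activating factor, find another source for it, because neither stimulus does much for it in these cells.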